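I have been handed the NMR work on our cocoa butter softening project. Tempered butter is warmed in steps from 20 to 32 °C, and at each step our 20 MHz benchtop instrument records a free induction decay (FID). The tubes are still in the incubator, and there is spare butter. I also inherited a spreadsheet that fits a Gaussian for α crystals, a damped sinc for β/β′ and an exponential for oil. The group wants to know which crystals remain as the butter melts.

What catches my eye is that a single sinc has to represent all the β/β′ in a tempered, partly melted fat. It probably cannot, and the Gaussian will collect the leftovers. That can label a tenth to nearly a third of the signal as α when none exists, enough to make the wrong form look dominant in my warm tubes. An α time constant of 8–10 µs would be a clue.

So I will measure again, in replicate, taking about 100 µs of FID and then CPMG echoes until the oil has decayed. The echoes help tell semisolid from liquid.

I need α tightly confined and β/β′ given room to vary. I will fit the entire decay by non-negative least squares, freeing only the amplitudes of these functions:

- α gets exp[−½(t/T)²], with 20 linearly spaced T values of 11–13 µs.
- Oscillating β/β′ gets exp[−½(Bt)²]·sin(At)/(At), with 40 linearly spaced A values of 0.145–0.190 rad/µs.
- Three sets of exp(−t/T), each with 100 log-spaced values, cover further β/β′ (17–45 µs), semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s).

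I will tune B for minimum residuals on well-tempered butter, expecting 0.060–0.067 µs⁻¹, and then freeze it. Each fraction is its class's summed amplitude over the total, with both β/β′ sets pooled and semisolid listed separately.

As a check, I will fit just the FID to S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL), with all parameters free and positive, and calculate M₂ = 1/T² + A²/3. It should be near 0.007 µs⁻² for α and 0.014–0.016 µs⁻² for β/β′.

I must not oversell this. It is semi-quantitative, rests on little validation and cannot tell β from β′. A few percent of α may still be spurious, and warm replicates may scatter by several points. I will book X-ray diffraction for one cool and one warm sample.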